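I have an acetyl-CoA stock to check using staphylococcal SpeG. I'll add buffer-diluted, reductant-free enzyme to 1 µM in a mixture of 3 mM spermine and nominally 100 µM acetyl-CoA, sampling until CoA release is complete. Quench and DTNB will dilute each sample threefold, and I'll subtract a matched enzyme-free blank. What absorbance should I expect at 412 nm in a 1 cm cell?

Free CoA already in the stock would ordinarily be a worry, but the blank removes its contribution. I also notice that the enzyme gets no advance contact with a substrate that regulates it, which can leave a protein in a slow state during measurement. SpeG treated like this can look roughly a thousandfold less efficient, probably partly because it is unprimed. For kinetics I would dilute and pre-incubate it in spermine, then start with acetyl-CoA.

But that error is one of rate, and I am reading a completed reaction. A catalyst's state determines how soon it finishes, while the limiting substrate sets the yield. With spermine in excess, each acetyl-CoA gives one CoA, making about 33 µM after dilution. At roughly 14,000 per molar per centimetre, I expect an absorbance near 0.47 if the label is right. I'll add the enzyme last and read the plateau.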